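You might look at a cell glowing throughout its cytosol and decide that its mitochondrial NADPH sensor has a bad targeting peptide. Yet the same peptide works once you shorten the flexible linker between the sensor's two halves. We don't know why the long version gets left outside.

Now take Cas13, which finds RNA using a guide. You see poor knockdown in the cytoplasm and blame the guide's sequence. But guides from the usual promoter mostly never leave the nucleus, and exported ones do better. Both times, something serviceable was built and then left in the wrong room.

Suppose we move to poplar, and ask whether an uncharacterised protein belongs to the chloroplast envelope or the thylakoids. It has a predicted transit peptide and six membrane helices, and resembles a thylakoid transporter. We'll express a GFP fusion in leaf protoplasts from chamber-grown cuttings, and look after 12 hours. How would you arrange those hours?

Our transit peptide promises no more than the sensor's did. And between envelope and thylakoid lies the stroma, where cargo could sit like those nuclear guides. If it did, we might dismiss a true thylakoid protein.

What would hold it up? For this you need a particular fact. In Arabidopsis protoplasts, the very hydrophobic thylakoid protein SCY1 stays stromal through a dark incubation, and reaches thylakoids in light, probably thanks to the stronger proton motive force. That's one protein in another species, so we test before we believe it of ours.

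Time the incubation to the cuttings' day. Put half the cells under growth lights and half in darkness, both at 22 °C, with an envelope marker and a separate stromal control. If light moves our fusion onto chlorophyll and leaves the control alone, the dark plate has shown us import, and the lit plate gives us the destination.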